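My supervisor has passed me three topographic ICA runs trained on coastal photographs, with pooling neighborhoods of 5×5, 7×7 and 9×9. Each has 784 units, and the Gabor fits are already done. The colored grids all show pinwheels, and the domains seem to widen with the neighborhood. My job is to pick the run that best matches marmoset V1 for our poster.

Ranking these grids would assume that they map the image smoothly, as marmoset cortex does. Topographic ICA is retinotopic only locally, so even broad grid domains can overlap into a jumble in the image. For each run, I will therefore put well-fitted units at their Gabor centers, color them by orientation and leave the plot unsmoothed. Then I will check whether similarly oriented centers bunch more than random points and shuffled labels do. Quite possibly none of the runs will qualify. Only one with domains in visual space earns a pinwheel count.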